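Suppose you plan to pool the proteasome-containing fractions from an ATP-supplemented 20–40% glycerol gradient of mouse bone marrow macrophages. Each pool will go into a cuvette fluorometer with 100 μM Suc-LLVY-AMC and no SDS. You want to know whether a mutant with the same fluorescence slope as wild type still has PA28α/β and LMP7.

The slope is proportional to the sum, over particle types, of abundance times cleavage rate per particle. A missing protein registers only if it changes that sum. PA28 strongly activates purified cores, yet constitutive loss barely changes the sum in these fractions. LMP7 loss lowers it without depleting cores, although labs disagree, and other preparations give similar or far higher activity. A normal slope therefore proves neither protein present. Measure both knockouts against wild type at equal protein loads to learn what your cuvette detects, and decide presence by blotting for both.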